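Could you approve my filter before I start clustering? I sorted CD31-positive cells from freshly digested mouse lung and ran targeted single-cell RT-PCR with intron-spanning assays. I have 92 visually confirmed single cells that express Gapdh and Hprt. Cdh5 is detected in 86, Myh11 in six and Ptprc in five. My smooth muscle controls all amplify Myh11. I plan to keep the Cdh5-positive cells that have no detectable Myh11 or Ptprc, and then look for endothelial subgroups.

Your filter is suitable. Requiring absent Myh11 causes trouble when nearly all endothelial candidates carry a weak signal, as can happen in fresh aortic preparations. Those cells have to be judged by their level relative to smooth muscle. Yours come from lung, and a working assay finds Myh11 in only six, so there is no widespread background to accommodate. Keep the Cdh5-positive cells, drop any with Myh11 or Ptprc, and record how many each marker removes. Most of your cells will remain, and you can go on to clustering.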